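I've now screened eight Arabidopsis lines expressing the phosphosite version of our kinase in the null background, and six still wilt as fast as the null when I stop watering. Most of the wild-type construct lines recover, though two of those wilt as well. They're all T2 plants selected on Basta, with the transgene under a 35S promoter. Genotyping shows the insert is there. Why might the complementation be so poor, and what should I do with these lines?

My best bet is that the mutation impairs the kinase, with variable expression on top. However, two wild-type lines also fail, and six failures in eight is too few to separate those explanations. Basta resistance and genotyping don't show that the kinase is made, and 35S transgenes often silence, especially in T-DNA mutants that already carry 35S sequences.

Keep all the lines and blot several plants from each, including the wild-type construct lines. If the mutant fails at protein levels that let wild type rescue, the substitution matters, and the two rescuers may simply express enough to compensate. If rescue tracks protein level equally for both constructs, expression is the problem. Where protein is low, run RT-qPCR, since low RNA suggests silencing and normal RNA suggests instability. Confirm that the two rescuers are homozygous null and carry the mutation.

T2 plants also differ in dosage, so take three expression-matched lines per construct, segregating 3:1, to homozygous T3. Retest without Basta beside the null and wild type, using randomized pots of equal starting weight. Detached leaf water loss over two to three hours gives a quick, quantitative check.

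If you can't match expression, rebuild with the native promoter and screen about 20 lines each. An IP kinase assay would then show whether the substitution reduces activity. If yours is a serine-to-alanine mutant and is inactive even in watered plants, the alanine itself may be at fault. Glutamine, which stays polar, may preserve resting activity unless that needs the phosphate, so assay it transiently before making more lines.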